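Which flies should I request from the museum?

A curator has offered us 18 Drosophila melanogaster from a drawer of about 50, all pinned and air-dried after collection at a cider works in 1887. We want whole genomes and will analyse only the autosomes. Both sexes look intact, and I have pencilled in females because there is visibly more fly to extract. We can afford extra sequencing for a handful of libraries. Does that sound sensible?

Best answer: Request mostly males, and save the extra sequencing for any females you take. In tiny air-dried insects, preservation seems to count for more than tissue mass. Females may rot for longer because their bigger bodies dry more slowly, while a 1 mg male of that vintage can still give a good genome. Budget for weak libraries from a third to a half of females and about a tenth of males. The evidence is limited and other labs report mixed results, so sequence lightly first and compare insert length, mapped fraction and duplication by sex.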